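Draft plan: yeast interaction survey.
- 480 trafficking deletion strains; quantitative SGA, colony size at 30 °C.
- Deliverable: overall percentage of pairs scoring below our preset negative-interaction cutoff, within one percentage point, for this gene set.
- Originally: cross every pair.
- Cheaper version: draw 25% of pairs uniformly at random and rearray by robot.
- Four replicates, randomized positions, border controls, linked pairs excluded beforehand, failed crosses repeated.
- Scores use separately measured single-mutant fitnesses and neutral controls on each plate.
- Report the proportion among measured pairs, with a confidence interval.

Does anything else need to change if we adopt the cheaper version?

With 480 strains there are 114,960 distinct pairs, so a quarter is about 28,700 before linked pairs are removed. Sampling uncertainty is greatest when the true proportion is one half, and even then the 95% interval extends only about 0.6 percentage points either way, or 0.5 allowing for the finite population. At a more plausible interaction rate of a few percent, it is narrower still.

The likeliest way for a survey with clean controls to give the wrong percentage is for the measured pairs to misrepresent the set. Trafficking interactions cluster around particular complexes and highly connected genes, so choosing a quarter of the strains could shift the answer considerably. Here, however, the pairs themselves are drawn uniformly. Every eligible pair has the same chance of inclusion, each gene appears with about 120 partners, and the network's clustering does not invalidate the sampling interval. Selective loss of sick strains could also bias the result, but failed crosses are repeated, and subsampling makes persistent failures no more likely. Linkage, which would mimic negative interactions, is dealt with beforehand.

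Rearraying could matter if it changed the scores. If each plate were normalized to its own median double mutant, a small group rich in interactions could move the baseline and hide real effects. These scores instead rest on separately measured single-mutant fitnesses and neutral controls on every plate, so the baseline does not depend on which partners were drawn. Randomized positions and border controls cover the new layout. Some pairs near the cutoff will be misclassified, but that would happen at the same rate in the full screen with the same four replicates, and the deliverable is defined by that cutoff.

What the smaller design gives up is a complete map of individual interactions, which this survey does not need. Adopt the cheaper version as written.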